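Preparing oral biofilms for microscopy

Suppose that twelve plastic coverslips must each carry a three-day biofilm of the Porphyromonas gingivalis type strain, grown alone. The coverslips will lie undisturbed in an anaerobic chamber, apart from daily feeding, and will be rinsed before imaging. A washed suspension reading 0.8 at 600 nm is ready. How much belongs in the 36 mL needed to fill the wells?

Aim for an A600 of 0.01. Stock volume equals target density times final volume divided by stock density, so mix 0.45 mL with 35.55 mL of pre-reduced medium. This sparse inoculum establishes well despite daily feeding. Although slow growth makes 0.1 to 0.3 seem safer, heavy seeding can reduce or even prevent biofilm formation. The evidence for that decline is informal, so check it by staining rinsed coverslips from several starting densities with crystal violet. Whenever attachment is poor, test a more dilute inoculum before a more concentrated one.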